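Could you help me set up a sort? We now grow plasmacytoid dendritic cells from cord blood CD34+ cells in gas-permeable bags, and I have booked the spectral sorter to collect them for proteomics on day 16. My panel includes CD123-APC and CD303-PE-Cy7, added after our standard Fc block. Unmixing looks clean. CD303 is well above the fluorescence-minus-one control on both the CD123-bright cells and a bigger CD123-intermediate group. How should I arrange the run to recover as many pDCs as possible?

Before fixing any sort gate, restain a sample after blocking with purified human IgG together with a commercial Fc blocker. In these cultures, much of the CD303 signal on CD123-intermediate cells can be nonspecific, probably through CD64, and your proteome could end up describing mostly other cells. A standard block can leave this binding untouched. Your fluorescence-minus-one tube has no CD303 antibody to bind, and unmixing cannot help because the dye really is on the cells.

1. Prepare six pilot aliquots: unblocked, your standard block, IgG alone, TruStain FcX alone, IgG with FcX, and IgG with monocyte blocker. You need the last because cyanine tandems such as PE-Cy7 can also bind through the dye. Simply changing the fluorochrome or buying an Fc-engineered antibody is not a dependable cure.
2. Use 2.5 µL of each blocker in a final 50 µL to begin with, and titrate your IgG stock. Leave the cells for 15 minutes at room temperature, then add the panel with no wash.
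3. Gate live, lineage-negative, CD11c-negative cells. Record CD303 intensity and percent positive for the bright and intermediate groups separately.
4. Adopt the condition that lowers intermediate staining most while preserving the bright group's CD303. Keep those concentrations when you scale up.
5. Collect CD123-high cells that remain CD303-positive, and calculate your yield from them. If the intermediate signal disappears, label that fraction CD123-intermediate CD303-negative. If it remains, collect it separately and check CLEC4C mRNA against bright and double-negative cells before accepting it.
6. To check function, prime spare sorted cells with IFN-β and IFN-γ for 24 hours, stimulate with CpG-A for 5–12 hours, and stain for intracellular IFN-α. Expect a minority of bright cells to respond, and hardly any intermediate cells.

This advice rests on few donors and one culture protocol, so let the pilot decide for your bags. You may need several times more culture than the present plots suggest.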